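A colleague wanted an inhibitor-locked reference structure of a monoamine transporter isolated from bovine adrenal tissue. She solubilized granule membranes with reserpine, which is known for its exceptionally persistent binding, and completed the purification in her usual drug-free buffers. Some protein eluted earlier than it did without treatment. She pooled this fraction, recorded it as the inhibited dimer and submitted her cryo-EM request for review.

Earlier peaks arise whenever particles get larger, including when a drug promotes capture of another complex from the tissue. This trace therefore demonstrates neither dimers nor occupancy, and even reserpine can be absent after drug-free columns. She should incubate the purified pool with 100 µM reserpine, in molar excess, for two hours on ice, since binding can proceed without a proton gradient. A gel and mass spectrometry against bovine proteins should identify the particle. Findings differ among groups, so she should verify loading by comparing maps with and without that incubation.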